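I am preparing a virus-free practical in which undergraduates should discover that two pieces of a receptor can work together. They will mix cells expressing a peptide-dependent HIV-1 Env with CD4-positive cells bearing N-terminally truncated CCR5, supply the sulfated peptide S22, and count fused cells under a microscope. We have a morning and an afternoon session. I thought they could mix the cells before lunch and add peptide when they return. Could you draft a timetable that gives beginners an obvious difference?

The lunch break is the important detail, because your cells would spend it together without peptide. With at least one Env, 2 h at 27°C in the presence of S22 gives severalfold more fusion than direct coculture at 37°C, nearly matching intact CCR5. Cooling and contact alone do not produce that gain. If S22 arrives only for the final 30 minutes, fusion is about what it would be without the hold. For beginners, that could separate an obvious result from a doubtful one.

Rehearse once with the class's cells, since another Env or receptor density may respond differently. Compare the timetable below with direct 37°C coculture, using 200 μM S22 and no-peptide wells under each condition.

1. At 10:30, have students label three sets of wells: truncated CCR5 with S22, truncated CCR5 without it, and intact CCR5.
2. At 11:00, have them combine the cells, adding S22 to 200 μM in the first set at that moment. Make this a single instruction on the handout so nobody postpones the peptide.
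3. From 11:00 to 13:00, keep the plates at 27°C with the peptide left in. Use an incubator, as a teaching bench may be considerably cooler.
4. At 13:00, move the plates to 37°C for 2 h.
5. At 15:00, have students count fusion in the same number of fields per well, subtract the no-peptide count, and compare rescue with intact CCR5.

In the discussion, students can conclude that a separate peptide restores function to the shortened receptor. Explain that measuring its efficiency at body temperature would be a different experiment.

If your rehearsal shows clearly more peptide-dependent fusion with the hold, print this timetable, with peptide going in before lunch. If it shows no clear gain, have the class combine cells and peptide directly at 37°C.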